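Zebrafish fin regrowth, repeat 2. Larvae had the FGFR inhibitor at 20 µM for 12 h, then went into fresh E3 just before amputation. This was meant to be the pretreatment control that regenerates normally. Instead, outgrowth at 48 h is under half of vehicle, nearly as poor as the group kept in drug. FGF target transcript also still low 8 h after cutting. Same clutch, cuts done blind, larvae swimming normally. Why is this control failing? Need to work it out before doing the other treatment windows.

Most likely the inhibitor is still acting after washout, given that the target transcript is low at 8 h. After 12 h at 20 µM, your larvae may effectively be a continuous treatment group.

- Retained drug is my first bet, since lipophilic inhibitors accumulate in yolk and tissue. Do three 10 minute washes in plenty of E3, move to a new dish, and change again at 1 and 4 h.
- If your compound is covalent, such as futibatinib, recovery needs new receptor. Switch to a reversible one such as SU5402, commonly used at about 17 µM.
- Less likely, the long pretreatment has impaired the tissue. Suspect this if signalling recovers but regrowth doesn't, and shorten exposure to 2 to 4 h.

For the pilot, compare 20 µM with two lower doses, say 5 and 1 µM, cutting 0, 12 or 24 h after thorough washing. Stagger treatment so all are cut at the same age, and include vehicle and continuous drug groups. Measure transcript at 8 h and outgrowth at 48 h. If both improve with a longer gap, that supports lingering inhibition.

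Use the lowest dose that blocks regrowth when left on, and build its recovery time into every window. If that lag is too long, vary only when you add the drug.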